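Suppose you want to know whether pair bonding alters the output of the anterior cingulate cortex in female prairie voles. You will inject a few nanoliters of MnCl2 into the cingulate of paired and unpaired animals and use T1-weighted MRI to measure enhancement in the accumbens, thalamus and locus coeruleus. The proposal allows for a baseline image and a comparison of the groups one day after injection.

**1. If the groups look alike at 24 h, did they have the same enhancement throughout?**

Not necessarily. In male C57BL/6J mice given a cingulate injection, the thalamic reticular nucleus and locus coeruleus brighten by 6 h and fade by 24 h, while other regions go on gaining. A difference present early could be gone the next day, even with both groups scanned identically. The cause of fading is unsettled, and the mouse timing cannot be assumed for female voles. It is something to test for in each target, since neither distance nor direct wiring predicts it reliably.

**2. What should you collect and calculate?**

Pilot both groups with scans before injection and at 30 min, 6 h and 24 h. That is a usable schedule, although other timings might serve as well or better. Align and intensity-normalize the images, then average a cube 0.3 mm wide in each target on each side. Calculate mean(6 h)/mean(30 min) and mean(24 h)/mean(30 min). A second ratio lower than the first indicates fading, but two delayed points cannot place the peak. Give enhanced volume its own column, because intensity may drop while volume stays level.

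**3. Suppose the locus coeruleus is bright early. Can you call that a projection, and how do you proceed?**

First consider that manganese may have leaked into the cerebrospinal fluid of the neighboring fourth ventricle. Using unsmoothed images from all four scans, compare the target, the fluid and a stretch of lining without known input against their pre-injection values. Keep the last two samples clear of the target, and estimate scatter from a distant non-target region. If the target alone exceeds that scatter, leakage becomes less likely, though you have not explained any fading. If fluid or lining also rises, describe the route as unresolved. Whatever the route, retain the 6 h scan in the main experiment unless the pilot shows every target holding or gaining through 24 h.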